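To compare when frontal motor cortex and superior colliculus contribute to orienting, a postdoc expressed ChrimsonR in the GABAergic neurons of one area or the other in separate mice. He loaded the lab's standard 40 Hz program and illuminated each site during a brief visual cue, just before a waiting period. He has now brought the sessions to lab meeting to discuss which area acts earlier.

Reusing one fast train everywhere is customary, but it can extend cortical inhibition into the waiting period, making cortex seem necessary earlier than it is. Each area needs its own minimum effective rate. With 2 ms, 2 mW pulses, he should start cortex at 10 Hz and colliculus at 20 Hz, since slower trains may leave the colliculus partly active. Both values are tentative. He should bracket them in awake optrode recordings, select the lowest rates giving near silence and prompt recovery, and rerun the comparison.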